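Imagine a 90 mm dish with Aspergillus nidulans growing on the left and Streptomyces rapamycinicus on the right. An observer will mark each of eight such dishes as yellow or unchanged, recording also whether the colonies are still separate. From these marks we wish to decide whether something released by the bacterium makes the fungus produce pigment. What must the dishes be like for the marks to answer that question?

One would ordinarily fill the dish with minimal agar so that the fungus grows well. But a mark of yellow requires two things: pigment must be induced, and the observer must see it. Secreted polaramycin B supplies the induction without contact. Seeing it is easy in thin mycelium and apparently much harder in dense growth, so an unchanged mark on minimal agar need not mean an absent signal.

It follows that we want sparse growth, and hence a base without food. We use agar with only 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre.

Both organisms must still eat, so each needs a private supply. We fill opposite 15 mm wells with Aspergillus minimal agar for the fungus and M79 agar for the bacterium, inoculate them, and allow seven days at 30°C.

Finally, visible colour could come from the medium's own effect on the fungus, so we need identical dishes lacking the bacterium. When those remain pale and the paired fungus yellows on its right side before contact, we conclude that the bacterium induces pigment at a distance.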